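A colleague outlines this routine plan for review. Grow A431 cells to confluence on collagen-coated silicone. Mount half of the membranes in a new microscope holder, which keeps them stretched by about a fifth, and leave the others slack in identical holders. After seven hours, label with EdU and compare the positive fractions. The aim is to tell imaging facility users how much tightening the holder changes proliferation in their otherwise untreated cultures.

Keep the direct comparison of taut and slack membranes, because it measures exactly what facility users need to know.

This setup does resemble one that causes trouble. When the aim is to isolate what adherens junctions contribute, stretched A431 sheets can appear unresponsive even though a junction-dependent drop emerges under focal adhesion kinase (FAK) inhibition. That result varies between labs, so people asking about junctions should check it with inhibited and vehicle pairs of their own.

Your aim, however, is the total effect of tightening the holder. Any signals that oppose one another in your test will also do so in the users' cultures, and inhibiting one would describe a condition they do not use.

Seed both groups from one suspension, give them the same medium and EdU pulse, and score them blind. Divide the taut fraction by the slack fraction for each independent preparation, and report the average ratio with its confidence interval. A narrow interval around one would mean that tightening has little net effect over this period. Go ahead as planned.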